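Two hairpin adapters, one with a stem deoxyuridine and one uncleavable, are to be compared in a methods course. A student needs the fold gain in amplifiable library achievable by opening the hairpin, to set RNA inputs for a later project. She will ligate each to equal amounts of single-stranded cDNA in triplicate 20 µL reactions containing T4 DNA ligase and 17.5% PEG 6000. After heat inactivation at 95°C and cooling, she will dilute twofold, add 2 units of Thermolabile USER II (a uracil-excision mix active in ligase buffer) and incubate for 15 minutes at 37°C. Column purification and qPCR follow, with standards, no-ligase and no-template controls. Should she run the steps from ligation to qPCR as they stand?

The measured ratio equals the achievable gain only if both adapters ligate and are recovered similarly, and essentially all the uracil hairpins are opened.

At ligation, cDNA input and conditions are matched, and one deoxyuridine should barely alter the stem. Heating to 95°C melts the hairpins, but they refold intramolecularly on cooling. The ligase is inactivated, so it cannot act on cleaved products, and cooling protects the thermolabile enzyme added next.

At cleavage, twofold dilution leaves 40 µL containing 8.75% PEG 6000, along with all the unligated adapter. Activity in ligase buffer establishes compatibility with the salts, but does not establish complete digestion in a viscous, crowded mixture within 15 minutes. PEG can help or hinder enzymes, and its effect here is unmeasured. Free adapter also carries uracil and competes for the 2 units, which have a capacity on the order of tens of picomoles. Incomplete opening therefore remains a real risk.

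Any unopened product passes through the column and enters qPCR as an intact hairpin, amplifying as poorly as the comparator or worse. This loss affects only the cleavable arm, so it does not cancel. For example, a true tenfold gain with half the molecules opened would read as about 5.5-fold. Standards, no-ligase and no-template controls would all look normal, triplicates could agree closely, and the later project would be set to use more RNA than necessary.

Moving the existing column step forward removes the PEG and may remove some free adapter, with recovery losses shared by both arms. She should therefore ligate, heat-inactivate, purify, and then digest both arms with USER II in its recommended buffer, diluting them identically into qPCR. As one precaution, she should confirm near-complete cleavage on a denaturing gel before using the ratio to set RNA inputs.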